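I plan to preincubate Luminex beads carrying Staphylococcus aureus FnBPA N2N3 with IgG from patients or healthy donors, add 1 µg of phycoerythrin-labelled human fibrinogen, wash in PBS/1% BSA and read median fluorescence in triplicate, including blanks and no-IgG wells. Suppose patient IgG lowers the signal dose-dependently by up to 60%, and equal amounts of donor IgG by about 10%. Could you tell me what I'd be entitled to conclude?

I'm looking at a bead blocking assay, a format that relies on the immobilized protein still binding its ligand, the complex surviving a wash, and IgG attaching through its antigen-binding sites. N2N3 is the fibrinogen-binding region of FnBPA, and it latches onto the end of the fibrinogen gamma chain, so it suits the format. With a staphylococcal protein I'd ask about Fc capture, but that belongs to protein A and Sbi, and equal donor IgG would show it too.

Fibrinogen is stickier than the usual detection antibody, and phycoerythrin is a bulky label. Could the fluorescence just be conjugate adhering to coated beads? Some may be, but to explain this result, sticking would have to supply most of the signal and also be blocked dose-dependently by patient IgG while largely resisting donor IgG. That is unlikely, especially with BSA washes. Ordinary background would instead set a floor, making 60% an underestimate of the inhibition of specific binding.

I also wonder about unlabelled fibrinogen carried over in the IgG, since patients often have raised levels. To compete this well, it would need to be present in amounts at least comparable to the 1 µg of probe, or to stay bound from the preincubation, and mainly in patient preparations. That would matter with diluted plasma, but is unlikely with properly purified IgG.

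I'd conclude that these patients' IgG contains antibodies that inhibit fibrinogen binding to immobilized FnBPA N2N3, by up to 60% under these conditions, with much more blocking activity per amount of IgG than the donors' has. The donors' 10% could be low-level antibody from ordinary exposure or a nonspecific effect. I couldn't say whether the antibodies occupy the binding site or hinder it from nearby, whether they are more abundant or bind more tightly, or whether they protect patients.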